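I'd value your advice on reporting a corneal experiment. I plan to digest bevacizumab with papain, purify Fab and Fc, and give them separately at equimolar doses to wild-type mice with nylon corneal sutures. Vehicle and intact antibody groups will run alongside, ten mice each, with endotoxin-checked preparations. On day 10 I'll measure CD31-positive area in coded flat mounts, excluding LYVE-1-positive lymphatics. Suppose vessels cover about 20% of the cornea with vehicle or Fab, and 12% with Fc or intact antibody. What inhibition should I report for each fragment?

An inactive Fab looks surprising at first, since it carries the VEGF-binding site. However, bevacizumab was raised against human VEGF-A and binds the mouse protein poorly, so little Fab activity is expected in wild-type mice. Human IgG1 Fc does engage mouse Fcγ receptors, which gives a plausible route to an effect shared by Fc and intact antibody.

One concern is that undigested antibody in the Fc preparation accounts for its activity, since both bind protein A. To match the intact antibody group, though, the contamination would have to be substantial, or the dose far above saturation. A few percent is an unlikely explanation, and a non-reducing gel or size-exclusion trace will show how much remains. Even that contaminant would most plausibly act through its Fc.

Exposure also differs, because Fab lacks FcRn recycling and generally clears faster. That could hide a weak Fab effect, so your result applies to this dose and schedule. It is unlikely to conceal strong inhibition given the poor binding to mouse VEGF, and it does not alter the calculation. State what equimolar means, since each antibody contains two Fabs and one Fc.

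Report about 40% inhibition for Fc and about 0%, or no detectable inhibition, for Fab, both relative to vehicle. The Fc calculation is (20 − 12)/20, an absolute reduction of 8 percentage points in corneal coverage, and intact antibody also gives 40%. Give the measured areas and confidence intervals alongside, and describe the endpoint as blood vessel area at day 10. You can say that Fc reproduced the effect of intact bevacizumab in this mouse model. Identifying the receptor would take a further experiment, and the result does not imply that Fab is inactive against human VEGF.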